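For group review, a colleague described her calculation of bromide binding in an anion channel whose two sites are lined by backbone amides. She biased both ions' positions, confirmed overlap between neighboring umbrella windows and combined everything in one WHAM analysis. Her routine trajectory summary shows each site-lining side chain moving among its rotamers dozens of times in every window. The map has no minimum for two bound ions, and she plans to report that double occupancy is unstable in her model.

Her analysis is appropriate. A missing minimum can be an artifact when a residue coordinates through its backbone while its side chain flips only occasionally, leaving windows with unequilibrated rotamer populations. That situation requires a restrained map for each rotamer and torsional profiles at fixed occupancies. Here, however, the side chains interconvert dozens of times per window, so each window already averages over them. Dihedral restraints would add cost without correcting anything. She should keep the single map, estimate uncertainties by the usual block averaging and report her conclusion as planned.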